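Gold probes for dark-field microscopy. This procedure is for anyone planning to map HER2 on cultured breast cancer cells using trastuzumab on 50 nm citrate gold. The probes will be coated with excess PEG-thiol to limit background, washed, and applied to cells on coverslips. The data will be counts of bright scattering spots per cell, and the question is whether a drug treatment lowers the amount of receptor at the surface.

1. Plan to attach the antibody through a sulfur-terminated PEG linker. On 25 nm citrate gold, unmodified antibody can be undetectable after thiol backfill and washing, while about half of linked antibody stays. Allow for the same here, since gold without antibody still scatters brightly and sparse labeling could be misread as low HER2.
2. React OPSS-PEG-SVA (5 kDa) with the IgG at 2.5:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C, to install the linker.
3. Mix with bare gold for two hours at 4 °C. Titrate the input, because the recipe of 10 IgGs per particle is for 25 nm gold and high inputs may cause aggregation.
4. Backfill with excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash by centrifugation to remove free antibody.
5. Test the finished probes against antibody-free gold on a HER2 dot blot, because outcomes vary between labs. Include a plainly adsorbed, identically finished batch if you would prefer that route.
6. If the adsorbed batch binds well, you may image with it. Otherwise, image with linked probes that pass the blot.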